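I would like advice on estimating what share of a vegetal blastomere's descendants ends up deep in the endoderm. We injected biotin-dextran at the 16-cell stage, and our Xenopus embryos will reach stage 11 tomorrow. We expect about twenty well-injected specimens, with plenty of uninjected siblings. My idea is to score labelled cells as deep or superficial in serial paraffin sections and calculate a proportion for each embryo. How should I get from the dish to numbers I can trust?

Your proportion depends on keeping the yolky interior on the slide. If it falls out, deep cells vanish from the count and the clone looks more superficial than it is.

The key choice is to clear overnight. About 30 minutes of xylene seems sensible for something so small, given its reputation for making tissue brittle, but much longer exposure is reported to improve cutting of these stages. One untested explanation is that dense yolk holds on to alcohol, which then blocks the wax.

1. Fix in MEMFA for an hour or more, and transfer to 70% ethanol for 24 hours.
2. Late in the afternoon, give one hour of absolute ethanol followed by one hour of absolute isopropanol.
3. **Leave the embryos in pure xylene for 12–16 hours.** Room temperature is a reasonable choice.
4. Next morning, infiltrate in 65°C paraffin for one hour, embed, and collect serial sections at 8–10 μm.
5. Take the slides through xylene, absolute ethanol and 70% ethanol, two minutes apiece, and wash in Tris-buffered saline, pH 7.5.
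6. Apply streptavidin–alkaline phosphatase at 1:5,000 overnight at room temperature. The tracer is still detectable after the long clearing.
7. Wash, equilibrate in phosphatase reaction buffer at pH 9.5, and develop in 10% BM purple overnight, in darkness at 4°C.
8. For each embryo, divide deep labelled cells by all labelled cells, taking care not to count a cell again in neighbouring sections. Record holes as missing tissue, never as unlabelled tissue.

Put your uninjected siblings through steps 1–4 first, and look for vegetal yolk in place and a whole blastocoel roof. Soft centres should make you question dehydration, clearing or infiltration before blaming excess xylene.

The clearing time is a working range with only qualitative support. To tune it, divide one batch, change nothing but clearing, and compare the fraction of intact sections per embryo.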